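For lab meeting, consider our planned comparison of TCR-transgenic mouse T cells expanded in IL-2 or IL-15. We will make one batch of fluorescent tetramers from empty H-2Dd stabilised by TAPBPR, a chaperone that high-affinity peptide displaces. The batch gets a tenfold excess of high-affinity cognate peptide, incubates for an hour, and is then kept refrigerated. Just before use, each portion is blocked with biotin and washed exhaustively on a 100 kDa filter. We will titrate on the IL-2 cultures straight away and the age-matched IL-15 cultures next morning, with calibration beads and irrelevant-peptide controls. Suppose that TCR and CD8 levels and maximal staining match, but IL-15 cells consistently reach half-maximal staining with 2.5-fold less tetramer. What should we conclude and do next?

A 2.5-fold shift at matched TCR and CD8 levels would ordinarily suggest higher avidity in IL-15 cells, perhaps through receptor clustering or membrane organisation. That reading requires the same reagent in both titrations.

Cytometer drift is an unconvincing alternative, since beads track it and a change in gain would not move the half-maximal concentration. Nonspecific binding is covered by the irrelevant-peptide controls. Tetramer decay overnight would make the IL-15 cells need more reagent, the opposite of the result. Variable filter recovery could shift a curve, but has no obvious reason to favour the morning portion consistently.

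The remaining question is whether the reagent could improve overnight. Using one batch ensures comparability for conventional tetramers because their monomers are folded with peptide and purified before assembly. Here loading takes place on the assembled tetramer, and peptide must displace TAPBPR at each site. High affinity and a tenfold excess favour eventual completion, but do not establish completion within an hour. Refrigeration slows exchange without necessarily stopping it, and free peptide is removed only just before use. The first portion therefore has about an hour to load, while the second has all night.

Tetramer binding depends steeply on the number of functional arms. A modest rise in occupancy could lower the concentration needed for half-maximal staining, while partly loaded tetramers could still reach a similar plateau at high concentration. Matching maxima therefore do not exclude this explanation. Irrelevant-peptide controls say nothing about cognate occupancy, and repeating the schedule would reproduce the bias, because IL-15 cells always receive the longer-loaded reagent.

Continued loading is a credible risk, though unproven, and the shift cannot yet be attributed to the cytokine. The next experiment should titrate both cultures side by side in one session, using a single washed portion loaded overnight. A parallel portion loaded for only an hour, tested on the same cells, would show whether loading time explains the original result. If the shift follows the reagent, it was a preparation artefact. If it persists between cultures sharing the overnight portion, higher tetramer avidity after IL-15 expansion is supported.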